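I'd have blamed the cold for declining photosynthesis in chilled, brightly lit Arabidopsis. But the measuring flashes reportedly inhibit the plants when given more often than hourly, perhaps by swamping electron carriers while repair is slow.

I'd also have read slow isotope loss from bacteria as weak metal export. Yet the unlabelled metal added to follow that loss can slow it at near-inhibitory doses, possibly by impairing cells or diluting their tracer. Each assay pushes on its own subject.

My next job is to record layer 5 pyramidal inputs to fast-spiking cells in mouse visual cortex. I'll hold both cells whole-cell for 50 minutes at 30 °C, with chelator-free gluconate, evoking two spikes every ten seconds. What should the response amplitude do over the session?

My assay also intrudes on working cells, and sustained intrusion can move a reading without any treatment. Pipette solution is my added metal, and minutes of dialysis are my tally of flashes. A session average might misstate native strength.

Neither analogy gives a direction. I suspect growth because, in rat layer 5A, presynaptic dialysis nearly doubles responses over 20–30 minutes without chelator. Failures and paired-pulse ratio fall, suggesting increased release. But layer 2/3 stays flat, so I can't simply import that explanation.

I'll log both break-ins and compare the first and last ten minutes. If responses drift, I'll keep the interneuron for at least 45 minutes and patch a new pyramidal partner, then reverse the swap in other pairs. Whichever replacement restarts the drift will set my clock for reporting early and plateau values.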